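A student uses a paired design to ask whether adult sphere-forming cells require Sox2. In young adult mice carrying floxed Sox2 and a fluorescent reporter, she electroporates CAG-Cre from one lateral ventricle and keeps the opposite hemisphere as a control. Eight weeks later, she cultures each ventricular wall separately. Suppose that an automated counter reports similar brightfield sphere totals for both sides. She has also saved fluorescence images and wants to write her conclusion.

Question 1. Why would the quick conclusion that Sox2 is dispensable be unjustified?

It assumes that the sphere founders lost the gene. Electroporation from the adult ventricle mainly transfects cells in the ependymal layer, many of them FoxJ1-positive, and leaves the sphere-forming lineage essentially untouched. Both cultures therefore probably grew from cells with intact Sox2, and similar totals are expected whether the gene matters or not. The restriction appears to lie in delivery, so it holds for CAG, Nestin and GFAP promoters and persists through an eight-week interval.

Question 2. Would fluorescent neurons in the brain, or little fluorescent colonies in her images, show that she hit the right cells?

Neither would. The electroporated population normally gives rise to a small number of neurons without supplying spheres. In culture it makes groups of 5-10 cells that emerge in the first week, are commonest around the second, and are nearly gone by the fourth. They are lost on passaging, and extra feeding, FGF2 or LIF will not rescue them.

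Question 3. How should she redo the experiment?

She should delete Sox2 with tamoxifen in GFAP-CreERT2 reporter mice. Induction affects both hemispheres and deeper astrocytes, so she needs separate control animals without the floxed gene.

First, she should pilot each delivery method in about three reporter mice with normal Sox2, treating tamoxifen as the positive control and confirming electroporation histologically in parallel animals. This is worthwhile because current knowledge rests on small groups and a single protocol, and rare late contributions remain possible.

She should define a minimum sphere size beforehand, record smaller clusters separately, and passage apparent positives. The labeled share of full-sized spheres gives p, and the mice required equal the desired labeled spheres divided by (p × spheres per mouse). Zero positives among N spheres puts the approximate 95% upper limit at 3/N, ignoring animal variation, and calls for abandoning that route.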